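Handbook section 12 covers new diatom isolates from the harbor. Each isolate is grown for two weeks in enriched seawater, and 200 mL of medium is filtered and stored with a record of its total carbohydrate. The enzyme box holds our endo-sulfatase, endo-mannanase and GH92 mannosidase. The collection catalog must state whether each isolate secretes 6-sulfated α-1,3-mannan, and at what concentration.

1. Run anion exchange first, because active enzymes can fail completely on medium that is only concentrated and desalted. Wash with 1.35 M NaCl, elute with 2.5 M and desalt. For unfamiliar isolates, collect salt steps and locate mannose-rich fractions by acid hydrolysis, since elution may differ.
2. Digest with all three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts for calcium. Include a heat-inactivated control for background.
3. Measure reducing sugars with PAHBAH, because the product is mostly mannose-6-sulfate. A free-mannose assay needs an additional exo-acting mannose-6-sulfate sulfatase.
4. Subtract the control and calibrate against digested pure mannan. Divide eluate mass by (fractional recovery × culture volume) to correct for losses. Measure recovery with a known load, expecting roughly 80%.
5. Spike pure mannan into each negative eluate and into buffer. Evidence for inhibition is limited, so this checks your own sample. A smaller gain in the eluate calls for further purification.
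6. Enter "not detected" only after purification, a suitable readout and good spike recovery. Otherwise, enter "inconclusive" and retest.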